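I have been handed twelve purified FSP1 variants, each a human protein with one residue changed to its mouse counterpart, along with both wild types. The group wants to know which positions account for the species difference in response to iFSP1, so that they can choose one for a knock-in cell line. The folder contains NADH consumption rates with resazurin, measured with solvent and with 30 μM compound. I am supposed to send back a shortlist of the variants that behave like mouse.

Purified mouse FSP1 is itself inhibited by iFSP1 in this assay, despite the human specificity seen in cells. With IC50 values near 13 μM for mouse and 0.33 μM for human, 30 μM suppresses both, so looking for untouched variants would make me discard the interesting ones. I will titrate both wild types at fixed substrate concentrations, then retest the variants at √(IC50 human × IC50 mouse), probably about 2 μM. My reference curves will define mouse-like behavior. Variants that shift get full curves, and the final choice still needs confirming in cells.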